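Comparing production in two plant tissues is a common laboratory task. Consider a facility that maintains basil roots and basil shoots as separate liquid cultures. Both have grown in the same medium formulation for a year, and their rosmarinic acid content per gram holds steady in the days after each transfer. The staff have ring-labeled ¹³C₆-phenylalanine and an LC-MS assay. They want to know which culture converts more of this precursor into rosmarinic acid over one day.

Incubating tissues separately is misleading when separation makes them lose the compound being measured. Freshly peeled lupin epidermis, for example, can lose nearly all its alkaloids within hours, and such material should be labeled as a whole leaf and dissected afterward. These basil cultures, however, grow in their medium and maintain their product content there. They are also the very material the question concerns. Direct incubation is therefore appropriate.

1. Transfer similar masses of roots and shoots, at the same stage of the culture cycle, into separate flasks of their usual medium. Prepare at least three independent flasks per tissue for each harvest.
2. Add the same concentration of labeled phenylalanine to each, choosing a level that leaves growth unaffected. Give control flasks unlabeled phenylalanine to establish the background at the labeled mass.
3. Keep the usual light, temperature and shaking. Harvest at the start and at several later times, such as 3, 6, 12 and 24 hours.
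4. Rinse each sample briefly to remove external label, then blot, weigh and freeze it in liquid nitrogen.
5. Extract with an internal standard. Measure labeled phenylalanine and both labeled and unlabeled rosmarinic acid, and normalize to the standard and tissue mass.
6. Plot labeled product against time and compare the slopes over the linear interval, together with the amounts at 24 hours. Treat each flask as one replicate.
7. Calculate percent labeling as 100 × labeled / (labeled + unlabeled). Read it alongside abundance, because a large existing pool lowers the percentage. Use the precursor measurements to judge whether uptake contributes to any difference.

The culture that accumulates more labeled product per gram has the greater net conversion under these conditions. Nothing can travel between flasks, so no imaging is needed to exclude import. The conclusion applies to the cultures, and the organs of a soil-grown plant may rank differently.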